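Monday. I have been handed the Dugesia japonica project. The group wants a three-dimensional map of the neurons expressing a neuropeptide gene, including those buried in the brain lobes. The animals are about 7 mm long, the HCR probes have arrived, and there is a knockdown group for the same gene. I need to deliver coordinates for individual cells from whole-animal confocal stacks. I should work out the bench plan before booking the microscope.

I need buried neurons to be both labeled and bright. My reflex is proteinase K, but in planarian HCR it mostly buys penetration, with little extra light per cell. DEEP-Clear S1 buys both, and digestion on top adds nothing. An SDS soak would not help either problem.

That ranking rests on limited work in small Schmidtea mediterranea, however. My worms are larger and a different species, so I will start with S1 and run digested and untreated animals beside it.

I will fix in paraformaldehyde, reduce, store in methanol, rehydrate and bleach with formamide/peroxide. Then I split the batch. The S1 group gets 30 minutes at 37°C. I must not skip this because the pigment has already gone, since the benefit goes beyond depigmentation. Everything then gets washed in SSCT, which is 5× SSC plus 0.1% Triton X-100.

Next come 30 minutes of prehybridization and two hours with 10 nM probes, both at 37°C. I will keep the HCR wash buffer on the bench and do four half-hour washes near 23°C. In Schmidtea that gives about threefold more signal than washing warm. It also lowers stringency, so I want no-probe animals and knockdown animals, with transcript loss confirmed, as negatives.

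After rinsing in SSCT and equilibrating in amplification buffer, I will amplify overnight at room temperature with 60 nM of each hairpin. The next morning needs over an hour of SSCT washes, ten minutes in 4% paraformaldehyde, ten in 0.125 M glycine and a final wash. I will mount in ProLong Glass to keep coordinates from drifting. Scale S4 is out because it wipes out HCR signal.

To choose among treatments, I will hold imaging settings fixed, view single planes deep in the brain and plot neuron intensity against depth. I will also count those planes by hand before trusting the software.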